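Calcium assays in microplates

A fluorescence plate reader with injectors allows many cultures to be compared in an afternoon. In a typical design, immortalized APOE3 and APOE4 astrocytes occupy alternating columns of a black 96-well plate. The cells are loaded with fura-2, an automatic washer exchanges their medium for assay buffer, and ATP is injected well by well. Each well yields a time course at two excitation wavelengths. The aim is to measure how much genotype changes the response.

The most consequential choice is the liquid left in the wells. Ordinary assay buffer lacks serum, and 2-5 minutes without it is enough to lift APOE3 peaks to the APOE4 level. A difference of about two- to threefold can therefore vanish while the plate is still warming. Reading faster is no protection. Run the assay in 10% fetal bovine serum (FBS), and assign withdrawal its own wells.

1. Make the assay medium from phenol-red-free DMEM, HEPES at pH 7.4, and 10% FBS of one lot. Krebs-HEPES with 10% FBS is an alternative. Do not substitute B27 or lipoprotein-deficient serum, since both conceal the difference.
2. Wash the loaded cells twice with assay medium and leave them in it for 20-30 minutes. The dye de-esterifies while the cells recover from any serum-free loading.
3. Fill cell-free wells with each medium as blanks, because serum contributes fluorescence.
4. Prime the injector with ATP in medium matching the wells being read. Record a baseline at 37°C, then inject to a final 100 µM.
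5. Switch control wells of both genotypes to serum-free buffer five minutes before their reads. Give a further set five minutes of withdrawal and five minutes back in serum. Stagger these exchanges to match the reading order.
6. Subtract the matching blank at each wavelength and form F340/F380. Extract the resting ratio, the peak increase, and the proportion of that increase left 20 seconds later.
7. Average replicate wells, repeat over three or more passages, and test whether genotype interacts with medium.

This behaviour is documented only for a single pair of immortalized lines. Before scaling up, verify that withdrawal reversibly enlarges APOE3 responses alone, and try a second FBS lot. Equal peaks should prompt an inspection of the washer reservoir and a check for dye saturation.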